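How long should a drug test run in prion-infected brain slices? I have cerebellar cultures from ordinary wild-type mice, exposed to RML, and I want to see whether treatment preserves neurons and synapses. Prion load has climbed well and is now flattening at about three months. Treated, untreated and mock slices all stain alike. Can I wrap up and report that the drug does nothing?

Not yet, because your untreated slices show no damage to prevent. Wild-type slices can degenerate about as slowly as the living mouse. Prion load levels off around week 11, while detectable neuronal and synaptic loss takes until roughly week 20. Good cultures survive 24 weeks, so keep dosing and compare on days 140 and 168, with day 168 primary. Judge protection only once untreated infected slices have lost Rbfox3 and Syn1 signal against age-matched mocks. Evidence for this timing is limited, so let those controls confirm it.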